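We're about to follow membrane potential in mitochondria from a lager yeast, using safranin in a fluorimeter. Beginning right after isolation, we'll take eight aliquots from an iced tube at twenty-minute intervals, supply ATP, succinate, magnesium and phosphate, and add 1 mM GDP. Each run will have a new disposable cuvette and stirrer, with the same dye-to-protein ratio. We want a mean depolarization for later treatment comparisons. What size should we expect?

Dye building up from run to run is a common worry with safranin, but replacing the cuvette and stirrer prevents it. I would look harder at asking for a single number from a series that starts when the material is only minutes old. Newly isolated material can pass quickly from an initial state to a durable one, and then there are two answers, with the average matching neither.

In baker's yeast mitochondria, GDP can depolarize by about 23 mV in the first trace and only about 4 mV in later ones. Respiratory stimulation falls alongside, from about 2.3-fold to 1.25-fold, and stays there for hours. The cause is unproven, and the observations come from a single strain and laboratory, so I can't promise those values for a lager yeast. I would still suspect one large deflection followed by seven small ones. Pooling them would inflate your reference by more than half, making later treatments look inhibitory, and shuffling the order within a preparation would not cure it.

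Use these eight runs to find out. Designate the first, in advance, as a separately reported untreated trace, and plot each depolarization against time since isolation. From the second onward, look for two consecutive responses that agree within your instrument's repeatability, and average only from there, using the last run to check stability. Make sure that your calibration can resolve a few millivolts. If the response seems feeble, add 1 mM ADP after GDP before discarding anything, since working mitochondria on the plateau should depolarize further. When you move on to treatments, set the first GDP trace aside and confirm the plateau in every new preparation before interleaving them with vehicle.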